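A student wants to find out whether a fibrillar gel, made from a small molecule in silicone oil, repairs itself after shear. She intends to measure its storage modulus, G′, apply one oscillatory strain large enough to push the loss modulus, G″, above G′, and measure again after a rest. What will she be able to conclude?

**Would full recovery show that the gel withstands severe shear?**

No. Flow can begin far below the strain at which healing suffers. Such a gel can rebound almost entirely from 100% strain, some fifty times its crossover, yet retrieve only a tenth or so of its measured G′ after lengthy shearing at 700%. Harsher shear may destroy network contacts that survive gentle flow.

**How should she redesign the experiment?**

She should run fresh duplicates at 100% and at a severe strain suited to the application, trying 700% by default. She could use three cycles at 1 Hz, each with 10 minutes of shear and 50 minutes at a linear probe strain, keeping the timings and probe identical between runs. A much lower severe result counts as the gel's own only if it recurs, edge intact, with rough plates or a different gap.

**What should she report?**

Comparing consecutive cycles masks cumulative loss. She should report 100 × recovered G′ / initial G′ for both strains, together with the timings.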